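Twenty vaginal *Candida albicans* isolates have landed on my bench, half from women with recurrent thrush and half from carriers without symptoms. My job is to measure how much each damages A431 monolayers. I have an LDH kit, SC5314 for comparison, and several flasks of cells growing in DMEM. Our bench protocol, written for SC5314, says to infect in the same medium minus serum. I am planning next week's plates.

Will these isolates make hyphae under that protocol? Most probably won't do it well, and without hyphae and candidalysin I will have little damage to measure. SC5314 filaments even in serum-free DMEM, so I could end up with a perfect control beside a plate of misleading negatives.

The essential edit is therefore to infect in RPMI-1640 lacking both serum and phenol red. Serum stays out because it raises the LDH background and causes hyphal clumping.

I'll grow the monolayers to confluence in RPMI with 10% serum, then remove serum overnight. Wells of 5 × 10⁴ cells will receive 100 µL of infection medium plus 100 µL of the same medium containing 5 × 10³ yeasts/mL. That dose is workable, though not known to be optimal. Following 24 hours at 37°C with 5% CO₂, I'll spin gently, read supernatant LDH, and compute 100 × (isolate − uninfected)/(SC5314 − uninfected) plate by plate.

Before committing all twenty, I want to see intact uninfected layers, visible hyphae, and repeatable signals from a few isolates. Even a fifth of SC5314's damage would be typical.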